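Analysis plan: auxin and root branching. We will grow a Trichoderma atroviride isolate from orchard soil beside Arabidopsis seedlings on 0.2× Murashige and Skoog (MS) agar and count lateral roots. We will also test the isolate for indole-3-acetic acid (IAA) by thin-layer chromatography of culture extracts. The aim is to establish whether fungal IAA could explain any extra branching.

Whether IAA is detected depends on the culture medium. Some Trichoderma strains, including a T. atroviride strain, yield it in potato dextrose broth (PDB) with tryptophan but give none detectable in liquid 0.2× MS, even with tryptophan. They still stimulate lateral roots on 0.2× MS agar, so a PDB result cannot stand in for our plates.

1. We will grow the isolate in both liquids for 48 h, then divide the mycelium into fresh medium with or without 10 mM L-tryptophan for another 48 h.
2. We will extract filtrates at pH 3 with ethyl acetate in darkness. An MS negative will count only if we recover IAA spiked into MS.
3. We will score spot position, colour and tryptophan dependence against standards, and test extracts on DR5::GUS auxin reporter seedlings beside solvent and IAA controls.

A convincing spot and active extract from MS will keep IAA a candidate, although tryptophan-fed cultures demonstrate only capacity. A positive confined to PDB will not be offered as the explanation. Whatever the liquids show, we will measure IAA in the co-culture by mass spectrometry before accepting or rejecting it.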